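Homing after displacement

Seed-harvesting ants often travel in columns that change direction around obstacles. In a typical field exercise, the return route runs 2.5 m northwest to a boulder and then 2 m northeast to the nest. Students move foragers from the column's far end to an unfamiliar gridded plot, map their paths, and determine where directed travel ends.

Test the headings after the first sharp turn before calling it search. Even without chemical or familiar visual cues, ants may be starting the route's second leg, which the conventional cutoff would discard.

Apply a Rayleigh test to one post-turn heading per ant. Significant clustering, with northeast inside the mean's 95% confidence interval, supports retracing. Uniform headings suggest search, although small samples can conceal direction. Judge by bearing, because the switch may come only one or two metres from release. Since the evidence rests on one species, repeat this check for each new population.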